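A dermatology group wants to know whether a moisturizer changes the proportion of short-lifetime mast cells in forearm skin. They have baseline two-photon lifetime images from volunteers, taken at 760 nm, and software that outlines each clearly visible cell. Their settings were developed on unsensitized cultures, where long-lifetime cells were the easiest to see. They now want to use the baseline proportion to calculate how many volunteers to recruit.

**Why might that baseline mislead?**

Living dermis reverses the culture order. Short-lifetime cells are about 2.5 to 2.7 times brighter, so outlining only obvious cells inflates their share.

**How should the baseline be acquired?**

Set the detection threshold for the dim, long-lifetime cells. At fixed, safe power, use exposure = pilot time × required photons / pilot photons, taking binned counts from those cells.

**When is it ready for recruitment planning?**

Rescan some fields with longer exposure and a lower threshold. If the long-lifetime share rises, cells were missed, so adjust and check again first.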